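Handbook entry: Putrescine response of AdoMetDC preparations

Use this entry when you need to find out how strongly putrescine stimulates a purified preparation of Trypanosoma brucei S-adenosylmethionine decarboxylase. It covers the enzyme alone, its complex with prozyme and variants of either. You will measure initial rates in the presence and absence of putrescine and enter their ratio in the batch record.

1. Prepare the assay buffer. It contains 50 mM HEPES pH 7.2, 50 mM NaCl, 4 mM DTT, 0.25 mg/mL bovine serum albumin and 0.005% (w/v) Nonidet P-40. A different buffer calls for a fresh check of timing and stability.

2. Dilute the protein. Use 20–40 µM for the enzyme alone, which is a weak catalyst, or 0.05–15 µM for heterodimers.

3. Split the dilution and add 4 mM putrescine to one half, matching the volume in the other. Drawing both from one dilution keeps their protein content equal.

4. Incubate both halves for 2 h at 37°C without substrate. This is the key step. The enzyme is reported to reach its full rate with putrescine after this treatment, while its basal rate stays put. Assaying straight after mixing therefore risks too low a ratio. The shortest adequate time has not been determined.

5. Start both halves with substrate well below Km and measure briefly. Saturating substrate can conceal an improvement in catalytic efficiency.

6. Divide the stimulated rate by the basal rate, and judge the result against the right form. Expect about 20-fold for wild-type enzyme alone and almost no response from wild-type heterodimer. Certain mutant heterodimers give roughly 20- to 40-fold, and an N-terminal deletion can give only about threefold, so a small ratio need not mean a bad batch.

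7. For a new variant, also run a pair that is only briefly warmed, because variants may differ in their timing. Omit the long incubation if it adds no activity with putrescine. If it helps, retain it for both halves, and do not attribute a shared increase to putrescine. If the basal rate declines, reduce the time to avoid exaggerating the ratio.

8. Record the incubation conditions with the result so that batches can be compared. Use the full 2 h unless step 7 justifies a change.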